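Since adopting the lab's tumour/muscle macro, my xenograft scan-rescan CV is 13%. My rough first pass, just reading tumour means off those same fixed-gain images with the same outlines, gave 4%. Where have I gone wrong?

You probably haven't done anything wrong: dividing by muscle adds the muscle measurement's variability, and at fixed gain there may be little scanner variation to cancel. If the errors are independent, your figures imply a muscle CV of about 12%. Export those means and overlay the macro's regions on both scans.

- If the region is tiny, moves, or catches fat or bone, use a larger one at a fixed landmark over several slices.
- If muscle is dim or varies with distance from the coil, standardise positioning and choose muscle at the tumour's depth. A short TR may also leave it weak and noisy.
- If muscle is stable, check that the macro reproduces your tumour means and divides correctly.

With fixed gain and consistent image scaling on the same scanner and coil, use raw tumour means unless the ratio proves more repeatable. If any of those change, you will need a reference or relaxometry. For longitudinal work, include a reference tube in a fixed position to catch drift.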